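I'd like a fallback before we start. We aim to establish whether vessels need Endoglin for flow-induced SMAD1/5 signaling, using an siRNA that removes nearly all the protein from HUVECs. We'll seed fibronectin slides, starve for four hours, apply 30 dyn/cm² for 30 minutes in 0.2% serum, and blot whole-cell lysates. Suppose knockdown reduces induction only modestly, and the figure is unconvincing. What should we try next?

Most people would blame leftover Endoglin, but your siRNA leaves very little.

Before trying to enlarge the difference, consider that your assay already withholds what the protein helps to fetch. Such helpers matter most in lean conditions, so tuning an experiment for the biggest defect can carry it steadily further from normal life.

Endoglin captures BMP9, and your medium contains about a five-hundredth of the amount in undiluted serum. Even a modest reduction probably owes its existence to that shortage. Starving harder would add nothing to a claim about vessels, and you might publish a requirement that disappears when cells are fed.

Go toward more serum, however the first figure looks. Make your main experiment unstarved cells in 20%, with matching static controls, at 1 and 30 dyn/cm². Lyse one set at 30 minutes and another at 24 hours, ramping up to high shear for the long run. Expect no detectable knockdown effect early, and higher pSMAD1/5 late, a peculiarity of this system that short runs miss. To test whether that excess depends on ligand, preincubate medium for parallel long runs with 50 ng/mL ALK1-Fc for 30 minutes, which should abolish it. Draw your conclusion from the full-serum slides, and present the starved result as the ligand-limited case.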